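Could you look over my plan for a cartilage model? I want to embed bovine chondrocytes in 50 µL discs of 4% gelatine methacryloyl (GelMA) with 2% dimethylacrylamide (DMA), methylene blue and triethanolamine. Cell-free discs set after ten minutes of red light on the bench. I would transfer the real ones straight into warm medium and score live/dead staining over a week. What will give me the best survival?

Cure and wash at 4 °C. Most DMA can remain unreacted in a freshly set disc, and it is far more toxic warm, so a quick transfer is insufficient. Give each disc two ten-minute washes in 3 mL of cold medium, replace the medium, and only then incubate.

Cold slows curing, so confirm that a blank disc survives an hour at 37 °C. Prechilling also stiffens some GelMA gels, so standardise its duration and measure stiffness. The protection is known only from limited fibroblast work, so check your chondrocytes' cold tolerance first.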